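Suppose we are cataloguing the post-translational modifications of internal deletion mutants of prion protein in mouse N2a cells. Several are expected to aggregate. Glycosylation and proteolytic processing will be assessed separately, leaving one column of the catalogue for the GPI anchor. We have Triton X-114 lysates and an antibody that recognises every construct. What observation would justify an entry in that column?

Warm Triton X-114 separates into two phases, and a lipid anchor tends to carry a protein into the detergent-rich one. Wild-type prion protein follows this rule. Some aggregation-prone mutants in N2a cells, however, carry anchors and still leave a substantial minority of their signal in the aqueous phase. A split therefore cannot fill the column.

After exposure to 3 M guanidine hydrochloride, those mutants enter the detergent almost completely. For any construct that splits, we accordingly mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride and wait 45 minutes at room temperature.

Entry into detergent shows only hydrophobicity, which could also come from unfolded protein segments. We need a change specific to the anchor, and phosphatidylinositol-specific phospholipase C (PIPLC) supplies one by removing its lipid.

That creates a further requirement. Adding 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer lowers the guanidine to about 0.5 M, yet PIPLC produces no visible change there. Because the mutant now follows the detergent while most guanidine stays with the water, a separation also serves as a wash. We separate at 37°C, sacrifice the aqueous phase, add 550 µL of 0.1% buffer to the remaining 50 µL or so, and clear it on ice. Digestion works in this preparation.

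To attribute a change to the enzyme, we incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, separate once more and blot. Cleavage reduces the detergent band and yields a slightly slower aqueous band. Recovery is too incomplete to calculate an anchored fraction. We also probe an endogenous anchored protein, rewashing or replacing the enzyme if neither protein responds.

Since some anchors resist PIPLC, we will enter unresponsive constructs as unresolved and released constructs as anchored.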